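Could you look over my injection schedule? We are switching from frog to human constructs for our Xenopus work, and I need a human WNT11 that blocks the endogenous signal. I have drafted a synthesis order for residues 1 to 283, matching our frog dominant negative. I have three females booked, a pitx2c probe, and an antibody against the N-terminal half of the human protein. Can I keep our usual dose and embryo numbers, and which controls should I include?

The potency of a truncated Wnt depends on its exact endpoint in a way that can differ between orthologs. Human WNT11 ending at 283 accumulates poorly and inhibits weakly, despite having native sequence and the conserved cysteine. Stopping at 271 improves it, yet the equivalent cut makes frog Wnt11b less effective. Changing your order therefore matters more than changing your schedule.

1. Order both 271 and 283, plus flanking endpoints if the budget allows. Favor 271, but treat it as the better of only two tested positions. Add no C-terminal linker or tag, because extra residues can ruin activity.

2. Start with your usual mRNA dose, kept equal across constructs, and inject dorsally within each clutch. Include full-length WNT11, your frog inhibitor and uninjected siblings.

3. Blot the human proteins with your antibody, whose epitope they should all retain. Calculate relative abundance as (candidate band / its loading control) / (full-length band / its loading control). Treat this as a rough measure of accumulation. Dimer formation will not pick the winner, since weak versions also dimerize.

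4. Give pitx2c four columns: left, right, bilateral and absent. Choose a construct with good protein levels that shifts embryos toward absent. A mainly bilateral shift is the signature of surplus active ligand. Do not substitute gastrulation defects or reduced β-catenin reporter activity, because active and inhibitory forms produce both.

5. Test the winner for loss of nodal1 in the left-right organizer. Deliver it as plasmid, whose delayed, lower expression helps keep that tissue intact, and try rescue with wild-type ligand.

6. Recalculate embryo numbers from a pilot of each construct in each assay. Expect 283 to need more than you normally use. Even 271, which can rival the frog reagent as mRNA, may fall short of it as plasmid, and no fixed conversion factor is available.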